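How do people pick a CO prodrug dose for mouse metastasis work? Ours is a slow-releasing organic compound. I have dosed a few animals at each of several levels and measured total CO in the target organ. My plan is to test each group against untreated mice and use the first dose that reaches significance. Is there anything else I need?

You need a tumor pilot, because your rule could skip a dose that works. Organs hold substantial CO of their own, and normal variation between mice can swamp the brief addition from an effective injection.

After checking tolerability and carboxyhemoglobin in healthy animals, treat about six tumor-bearing mice per group for two to four weeks. Give every dose its own CO-depleted control, and run split and single weekly dosing side by side at the same total.

From weekly images, fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations with mouse as the cluster. Decide now that you will take the lowest tolerated dose giving a meaningful slowdown, with the entire 95% confidence interval for d below zero. Back that up with histology and a downstream marker, treating the marker as supporting evidence only.

Keep the organ measurements as description. Evidence on when they rise is thin, so check that they follow tumor response in your model before ever selecting on them.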